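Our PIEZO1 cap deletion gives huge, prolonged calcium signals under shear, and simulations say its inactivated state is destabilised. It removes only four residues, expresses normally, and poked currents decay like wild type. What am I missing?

Inactivation may well be impaired. Cells relax under a stationary probe, so poke decay probably includes deactivation, which can mask the defect. This doesn't hold everywhere, so check it first:

1. Against wild type, apply cell-attached 500 ms suction steps, comparing peak to end current near saturation. Patches adapt too, so also test whether 500 ms at −20 mmHg reduces an immediate −60 mmHg response. More sustained current and less reduction indicate impaired inactivation.
2. Measure recovery with paired pulses 10 ms to 10 s apart, then trains, since a destabilised inactivated state could be exited faster. Also hold a stimulus for several seconds, since a few percent of persistent current can dominate calcium.
3. Compare pressure-response curves and closing after release, because greater sensitivity or slower deactivation would also increase entry.
4. Repeat near resting potential and at your imaging temperature, as −80 mV speeds inactivation and may hide a difference.

If all match, patch during shear. Larger mutant currents would suggest a stimulus-specific effect, while equal currents point to calcium handling, which you can test by depleting stores beforehand. Use PIEZO1-knockout cells and a lower-affinity indicator to avoid saturation.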